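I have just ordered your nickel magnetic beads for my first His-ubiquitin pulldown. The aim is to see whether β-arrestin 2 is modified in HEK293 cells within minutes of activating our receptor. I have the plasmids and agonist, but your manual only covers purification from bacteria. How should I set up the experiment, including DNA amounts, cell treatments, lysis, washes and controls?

Use fully denaturing conditions, which stop deubiquitylases and strip away arrestin's binding partners. Transfect each 10 cm dish with 4 µg His-ubiquitin, 2 µg receptor and 1 µg β-arrestin 2 plasmid, checking that only ubiquitin carries a His tag.

After 36 to 48 hours, serum starve for four hours and add saturating agonist for 0, 1, 2, 5 and 15 minutes. Proteasome inhibitor is unnecessary. Because modification can be fleeting, aspirate and lyse directly in 1 ml of 6 M guanidine hydrochloride, 100 mM sodium phosphate pH 8, 10 mM imidazole and 10 mM fresh NEM. Avoid EDTA and DTT.

Sonicate, clear and save 5% as input, precipitating it with TCA because guanidine precipitates SDS. Rotate the rest with about 50 µl bead slurry for three hours at room temperature. Wash twice with lysis buffer, twice with 8 M urea in phosphate at pH 8 with 20 mM imidazole and 0.1% Triton, then once with PBS. Elute in sample buffer containing 250 mM imidazole.

Blot for arrestin, looking for bands about 10 kDa or more above the unmodified protein, and for His to confirm equal recovery. Include vehicle, no-receptor and no-His-ubiquitin controls. If unmodified arrestin sticks to the beads, add a urea wash at pH 6.3.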